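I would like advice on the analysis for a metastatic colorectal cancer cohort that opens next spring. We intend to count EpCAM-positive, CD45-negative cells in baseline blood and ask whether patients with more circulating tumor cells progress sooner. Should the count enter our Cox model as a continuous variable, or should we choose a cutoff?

Keep it continuous, but repair the count first. Some genuine colorectal tumor cells in blood carry CD45, so your gate undercounts patients unevenly and could misrank them.

For a partial recovery, identify leukocytes with one CD3/CD14/CD16/CD19/CD20/CD56 lineage channel, and collect live, lineage-negative, EpCAM-positive cells. Use CD45 just to label subsets. Save lineage-positive, EpCAM-positive events separately, because some cancers' circulating cells also display CD3, CD14 or CD16. Image candidates, ideally adding copy-number profiling, before accepting or rejecting them.

Model progression on log(1 + checked total), with the CD45 subsets as secondary analyses.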